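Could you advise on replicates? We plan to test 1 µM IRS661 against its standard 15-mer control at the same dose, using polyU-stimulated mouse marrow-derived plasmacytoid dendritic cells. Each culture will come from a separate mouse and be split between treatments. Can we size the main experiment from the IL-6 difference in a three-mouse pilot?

Pseudoreplication would be most people's concern, but separate mice take care of it.

Your difference, however, is measured from a mock treatment, and anything the mock does becomes part of your effect size. In rat glaucoma work, a sham suture lying flat around the eye can itself raise pressure, probably by slowly tightening, and so narrow the gap between groups.

Your sham is the 15-mer, which happens to widen the gap. Evidence from one laboratory indicates that at 1 µM it triggers IL-6 and IFN-α alone and adds to polyU-driven IL-6, with little sign in agonist-driven IFN-α. You would overestimate inhibition and budget too few mice.

Pilot an equimolar, fully phosphorothioated 20-mer scramble of IRS661 instead. Cross vehicle, scramble and antagonist with medium, transfection reagent and complexed polyU, reading both cytokines. Once the scramble is silent without agonist and matches vehicle with it, calculate replicates from the antagonist's effect against vehicle.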